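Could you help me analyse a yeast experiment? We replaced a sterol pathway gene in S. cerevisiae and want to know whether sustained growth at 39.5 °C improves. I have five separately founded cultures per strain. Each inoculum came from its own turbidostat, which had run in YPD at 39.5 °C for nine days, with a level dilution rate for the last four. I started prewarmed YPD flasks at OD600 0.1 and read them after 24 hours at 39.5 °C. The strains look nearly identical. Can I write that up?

A 24-hour density arises from the lag, growth rate and yield of a culture, and it also reflects the condition of the inoculum. When cells come straight from 30 °C, a heat benefit can be invisible for the first day or two, perhaps because they carry material made in the cool. Such cultures need about a week of daily transfers in the heat before you judge sustained growth.

Your cells had already been dividing at 39.5 °C for nine days, and their growth was steady. Anything made at a lower temperature was diluted away long before you filled the flasks, so analyse the readings you have.

1. Confirm from the incubator record that the flasks stayed within 0.5 °C of the target.
2. Subtract the medium blank, check that the samples were read within the photometer's linear range, and multiply by any dilution factor.
3. Keep one value per independently founded culture. Average any repeat readings of the same flask, leaving five values for each strain.
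4. Plot all ten values with the strain means. If one stands far apart, check its turbidostat record for a sudden change, which could indicate a mutation or contamination.
5. Compare the strains with a two-sided Welch's t-test. The statistic is the difference in means divided by √(s₁²/5 + s₂²/5), where s₁ and s₂ are the sample standard deviations.
6. Report the difference and its 95% confidence interval, and describe how the inocula were grown.

If the interval includes zero and excludes any gain you would care about, write that the replacement gave no useful improvement in 24-hour density at 39.5 °C. If it is wide enough to include a worthwhile gain, call the result inconclusive. In either case, limit the claim to this medium, temperature and strain background.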